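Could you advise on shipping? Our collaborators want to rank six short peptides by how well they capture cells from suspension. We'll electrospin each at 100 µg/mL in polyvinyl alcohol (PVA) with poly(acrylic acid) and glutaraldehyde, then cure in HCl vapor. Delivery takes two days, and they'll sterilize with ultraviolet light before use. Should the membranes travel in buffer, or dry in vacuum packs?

Contamination on the road needn't decide this, since they will sterilize anyway. Think instead about small, unattached molecules spending days in liquid. Weak associations fail when whatever lets go is diluted away. Two proteins held together by opposite charges can part on a gel filtration column, as salt weakens their attraction and the column separates them, and so look as if they never bound.

Your vulnerable pairing is peptide and fiber. Curing stabilizes only the fiber, so shipping buffer would draw out the peptides. All six could score like plain PVA, and good candidates would be discarded.

Send them dry, with instructions, because an initial wash in water or medium at the other end would do the same damage. The first soak must be 1 M NaOH, for 12 hours at room temperature, with precautions for a corrosive. This retains blended peptides without a coupling step, although the mechanism is unknown. Have them confirm that each candidate tolerates alkali, and treat a peptide-free control identically. After the base, they should wash with medium until the pH matches fresh medium.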